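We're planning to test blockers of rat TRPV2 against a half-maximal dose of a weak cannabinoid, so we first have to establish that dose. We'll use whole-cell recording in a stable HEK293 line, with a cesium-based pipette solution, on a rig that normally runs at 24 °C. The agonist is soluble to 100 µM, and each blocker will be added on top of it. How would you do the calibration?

Everything downstream will be divided by a reference response, and yours comes from a mild stimulus with little room to increase it. If a reference is still creeping upward when measured, it is recorded too low, and its later growth gets mixed into the effect of whatever comes next.

Here that would mean choosing the wrong half-maximal dose, and then having a rising agonist current conceal some of the block. A useful inhibitor could look inactive. Sensitizing the channel won't necessarily rescue you, since even after heat priming, such currents can climb for minutes at room temperature.

Use priming and a warm bath together, an empirical fix that you should confirm with your agonist. In calcium-free solutions, give one cell per coverslip a single agonist-free ramp to about 60 °C. Bring the perfusate to 42 °C, below the heat threshold, and leave it there. Record a baseline, then take 10, 30, 60 and 100 µM each to a plateau. Subtract the baseline and, provided the curve levels off, use the fitted EC50 as your test dose. Run the blockers after identical priming, also at 42 °C.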